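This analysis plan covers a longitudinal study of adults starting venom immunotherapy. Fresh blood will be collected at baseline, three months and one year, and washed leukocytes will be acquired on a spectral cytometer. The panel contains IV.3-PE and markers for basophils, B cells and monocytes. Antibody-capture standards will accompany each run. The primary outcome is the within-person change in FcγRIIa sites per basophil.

Every tube contributing to the outcome will be pre-blocked with unlabeled aglycosylated anti-FcγRIIb 2B6 (N297Q). Saturating IV.3 also binds FcγRIIb, which outnumbers FcγRIIa roughly tenfold on resting basophils, so a change in IIb could masquerade as a change in IIa. Spectral unmixing cannot separate identical PE signals, and a single baseline check cannot correct later visits.

Cells on ice in azide buffer will receive Human TruStain FcX, then 10 µg/mL 2B6 for about 15 minutes. Saturating IV.3 and lineage antibodies will follow for 20 minutes, with no intervening wash, before cold washing.

We will regress log bead capacity on log unmixed PE intensity, convert cell signals and subtract converted fluorescence-minus-one values. Changes will be reported in antibody-binding sites per cell.

Because evidence across laboratories is inconsistent, operators should verify the block against an additional unblocked aliquot. B cells should fall to near background, with monocytes essentially unchanged. Residual B-cell staining calls for more 2B6. Operators should also compare staining with and without FcX to confirm that detection is preserved.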